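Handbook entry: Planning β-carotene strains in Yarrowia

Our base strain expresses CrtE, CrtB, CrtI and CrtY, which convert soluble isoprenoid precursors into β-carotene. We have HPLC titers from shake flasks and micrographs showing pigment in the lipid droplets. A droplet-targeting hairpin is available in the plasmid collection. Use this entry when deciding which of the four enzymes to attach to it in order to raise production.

A droplet has limited surface, and the proteins anchored there appear to compete for it. Tagging the whole pathway to encourage channeling can therefore give much less pigment than tagging the best enzyme alone. Begin with one anchored enzyme per strain.

1. Rank the enzymes by their substrates' preference for oil, since anchoring should help most where substrate collects in the droplet. If unsure, calculate ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), corrected for ionization at cytosolic pH. More negative values rank higher. CrtY and CrtI both have very oily substrates.

2. Anchor CrtY alone, building inward-facing and cytosol-facing versions, because orientation affects substrate access. Treat CrtI likewise in separate strains. Make oriented anchors by removing one hairpin arm. Retain the hinge with its proline and positive residues, or the fusion will stay cytosolic. Use a terminus the enzyme tolerates.

3. Try CrtE alone, facing the cytosol, and expect a modest gain at best. Leave CrtB until later. Never point either inward, since losing access to soluble substrates can stop production.

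4. If limited to four strains, run the parent, both CrtY versions and the CrtE fusion. With just one anchor design, test each enzyme singly. Adding tags cumulatively would confuse crowding with enzyme damage.

5. Verify localization by microscopy, then treat gently prepared lysates with proteinase K and blot. Exposed cargo should disappear while inward cargo persists, although protection is only indirect evidence of orientation.

6. Combine only fusions that helped, and run the best single fusion and the parent alongside. A pair can beat the parent while losing half the attainable titer. Blot each protein alone and co-anchored. Lower abundance suggests competition, especially if enlarging droplets with oleic acid recovers some titer.

This guidance rests on few pathways, and some labs find no co-anchoring penalty. Let step 6 decide for Yarrowia.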